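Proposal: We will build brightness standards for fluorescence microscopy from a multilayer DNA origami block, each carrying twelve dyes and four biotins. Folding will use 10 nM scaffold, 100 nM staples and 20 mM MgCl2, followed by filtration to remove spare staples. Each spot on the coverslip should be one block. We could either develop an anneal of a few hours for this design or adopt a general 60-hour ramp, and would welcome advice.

Review: The second option supplies far more of a treatment than the job may need. Useful output often peaks at an intermediate setting, because competing processes continue after the wanted one is satisfied. In yeast engineered to destroy a protein on cue, making much more of the receptor that triggers destruction can leave more protein behind, possibly because the surplus keeps target and machinery apart.

Here the surplus is warm time. Finished blocks probably associate during the rest of the ramp, and filtration retains the clumps. Paired blocks would appear as single bright spots, inflating the standard.

I recommend the first option. Even complex origami can fold in 1–4 hours within a narrow window, and longer anneals appear mainly to add multimers. Denature at 67 °C, then follow light scattering while cooling by 1 °C every 30 minutes. Note where intensity jumps and how long it takes to plateau. For production, use 15 minutes at 67 °C, those steps alone, and quick cooling to 4 °C. Confirm monomers by agarose gel and imaging before calibrating anything.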